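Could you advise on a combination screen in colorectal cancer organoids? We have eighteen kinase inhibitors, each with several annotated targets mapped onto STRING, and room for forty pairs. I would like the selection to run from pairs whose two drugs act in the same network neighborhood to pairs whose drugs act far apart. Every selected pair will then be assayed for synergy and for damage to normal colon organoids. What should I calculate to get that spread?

Your distances run between the two drugs' targets and serve only to diversify the screen, so standard separation fits. Calculate s = d_AB − (d_AA + d_BB)/2 from mean nearest-neighbor shortest paths between and within the target sets, sort the pairs, and sample across the range.

Distance misleads when used to predict harm, since synergistic, warning-free pairs tend to lie nearer both toxicity and disease genes than antagonistic, flagged pairs. That calls for propagation and enrichment, with cardiotoxicity and neurotoxicity still unreliable. Your organoids will measure harm directly, so proceed.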